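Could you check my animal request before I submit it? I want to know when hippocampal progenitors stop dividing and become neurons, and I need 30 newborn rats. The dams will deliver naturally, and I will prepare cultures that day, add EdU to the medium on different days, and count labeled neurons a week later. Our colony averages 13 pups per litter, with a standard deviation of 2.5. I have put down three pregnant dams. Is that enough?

EdU can shrink rat litters when it reaches the embryos through a maternal dose above about 25 mg/kg. In that setting, colony averages may promise too many pups, and the first remedy is a smaller dose. Your EdU goes into culture medium after delivery, so it cannot change how many animals are born.

Go ahead with your colony figures. Three litters should provide 39 pups on average. Subtracting 1.645 × 2.5 × √3 for ordinary variation leaves about 32 at roughly 95% assurance, which covers your 30. Submit the request for three confirmed pregnancies.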